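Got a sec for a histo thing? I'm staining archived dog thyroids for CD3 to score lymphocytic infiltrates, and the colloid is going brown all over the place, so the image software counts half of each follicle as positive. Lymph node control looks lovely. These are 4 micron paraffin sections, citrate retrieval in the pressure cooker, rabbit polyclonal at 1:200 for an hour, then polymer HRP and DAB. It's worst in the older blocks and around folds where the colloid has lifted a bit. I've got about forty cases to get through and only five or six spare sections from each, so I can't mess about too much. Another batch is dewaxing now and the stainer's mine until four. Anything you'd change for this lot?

It's probably antibody or polymer sticking to colloid and getting trapped under lifted edges. I'd hold most of this batch in buffer and trial one bad block first.

1. Block with 3% peroxide for 10 minutes, then 5 to 10% serum from the polymer antibody's host species for 30.
2. Wash three times for five minutes in TBS with 0.05% Tween after both primary and polymer.
3. Compare 1:200, 1:400 and no primary, with lymph node at 1:400.

If only the no-primary slide is clean, dilute further or switch to a monoclonal validated in dogs. If it's brown too, shorten the polymer and DAB steps. For lifting, try charged slides and retrieval at 95 °C next time.

Existing slides may still be scorable if you mask colloid and folds and count only nucleated cells.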